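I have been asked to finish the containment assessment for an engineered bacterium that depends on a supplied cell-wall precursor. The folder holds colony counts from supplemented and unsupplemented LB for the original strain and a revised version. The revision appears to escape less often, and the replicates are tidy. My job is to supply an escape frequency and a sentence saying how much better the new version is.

What did an escapee need to do to be counted here? It had to bypass the requirement and also build a wall strong enough for LB. Partial bypasses could have burst in every replicate alike, so tidiness doesn't reassure me.

I need protective plates beside the LB. I'll autoclave brain-heart infusion at 75 g/L with agar at 20 g/L, then add an equal volume of separately autoclaved 200 g/L sucrose with 10 mM magnesium sulfate. Each washed, independent culture of both strains goes on both media, with and without the precursor. I'll wait for counts to level off and restreak on matching selective plates, so that confirmation doesn't kill the fragile ones.

Then I'll calculate confirmed escapees per viable cell plated, and the strain ratio, with confidence intervals for each medium. Zero colonies gets a 95% upper bound of three over cells plated.

D-alanine escape in E. coli can be roughly tenfold higher with protection, though that evidence is too narrow to borrow. I'll quote our higher frequency and hold the sentence about improvement until I see whether it survives.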